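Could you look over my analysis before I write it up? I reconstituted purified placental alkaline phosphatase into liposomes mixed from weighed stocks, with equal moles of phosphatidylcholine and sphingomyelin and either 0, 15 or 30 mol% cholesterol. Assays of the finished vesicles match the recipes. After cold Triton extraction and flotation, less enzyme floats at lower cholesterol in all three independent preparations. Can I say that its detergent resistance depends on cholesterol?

Yes, report the cholesterol dependence and analyse the gradients as usual. For each one, divide the enzyme signal in the buoyant fractions by the signal across all fractions. Plot that share against cholesterol content, showing each preparation separately, and confirm that total enzyme recovery is comparable.

This conclusion needs more support when cholesterol is removed with methyl-β-cyclodextrin. That reagent can also extract phosphatidylcholine and sphingolipids, and adding cholesterol afterwards might restore flotation by compensating for them. Laboratories report mixed results on this, so anyone using it should check those lipids in their own material.

You set the composition by mixing stocks, however, and confirmed it in the finished vesicles. No depletion step could have removed something unnoticed, and the ratio of the other two lipids is fixed throughout the series. Further lipid profiling would tell you what you already know.

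Write that cholesterol increases the enzyme's association with detergent-resistant membranes in this mixture. Keep the claim to these liposomes, since you have not tested living cells.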